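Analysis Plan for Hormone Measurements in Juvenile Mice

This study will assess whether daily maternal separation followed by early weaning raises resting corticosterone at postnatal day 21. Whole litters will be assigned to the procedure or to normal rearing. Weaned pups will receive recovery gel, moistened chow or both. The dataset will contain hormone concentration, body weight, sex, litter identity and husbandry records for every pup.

Each value will come from a pup that has both lost maternal care and depended on replacement food. That food can determine the result. Low-protein, vitamin-free gel alone tends to depress weight and elevate corticosterone, moistened chow can leave both near control levels, and the combination has weaker effects than gel alone. A pooled estimate would obscure this.

We will therefore classify litters by diet, verify gel composition, and record rescue chow as a treatment change. Each diet group will be compared with controls using litter means, with confidence intervals. We will plot corticosterone against weight within each diet and sex. Elevation restricted to underweight pups will suggest, but not prove, a nutritional contribution.

A rise on incomplete gel will be reported as combined separation and nutritional stress, and will not be scaled down to predict chow results. Normal values on chow will not count as procedural failure. Attributing anything specifically to daily separation would require unseparated pups weaned early onto matching food. Because supporting evidence is limited to one strain at this age, conclusions will rest on our own comparisons.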